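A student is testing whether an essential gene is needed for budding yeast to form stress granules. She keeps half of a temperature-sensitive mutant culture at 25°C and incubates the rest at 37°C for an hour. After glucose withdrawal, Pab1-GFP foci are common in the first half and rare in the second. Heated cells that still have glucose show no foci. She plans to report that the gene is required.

**1. Does her conclusion follow?**

It does not yet follow, because an hour at 37°C can suppress starvation-induced granules even in normal yeast. Her fed control shows that warming creates no foci, but cannot reveal whether warming prevents them.

**2. How should she repeat the experiment?**

She should split both mutant and wild type, leaving half at 25°C and giving half about 10 minutes in prewarmed 37°C medium. Each sample then gets 10 minutes with or without glucose at its own temperature. Induction is the percentage of starved cells with foci less that of fed cells. A real defect means that warming costs the mutant substantially more induction than it costs wild type. As the timing evidence is thin, she must check that wild type stays near its unshifted response.

**3. What if both strains respond weakly, or both respond well?**

Weak responses call for less heat. Extra starvation risks missing granules, which can start resolving by 30 minutes. Strong responses may reflect incomplete inactivation, so she should try an hour at 33°C and confirm loss of function.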